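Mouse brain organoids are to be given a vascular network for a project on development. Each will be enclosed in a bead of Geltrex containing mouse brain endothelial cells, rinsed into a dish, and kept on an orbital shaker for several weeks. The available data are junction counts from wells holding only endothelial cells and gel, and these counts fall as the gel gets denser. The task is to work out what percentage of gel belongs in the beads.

Start at 80% Geltrex, despite the counts. To see why, follow how each network arises. In a well, cells must connect within the gel, so density hinders them. Around an organoid, the gel degrades while the tissue expands, delivering cells to a surface where they can connect. Poor well counts therefore cannot disqualify a concentration. This temporary carrier must also survive shaking, and 60% already breaks easily, whereas 80% permits both handling and networks. These figures rest on limited human work, so check bead survival and CD31 networks on your mouse organoids.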